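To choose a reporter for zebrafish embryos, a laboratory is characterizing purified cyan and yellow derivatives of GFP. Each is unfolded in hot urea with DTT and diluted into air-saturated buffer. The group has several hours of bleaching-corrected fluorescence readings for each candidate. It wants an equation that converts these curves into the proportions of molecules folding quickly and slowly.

A molecule fluoresces only when it is both folded and chemically mature. Molecules with mature chromophores need only fold, so two parallel routes contribute A1[1 − exp(−k1·t)] and A2[1 − exp(−k2·t)].

Any immature molecules must first fold into a dark state and then oxidize. When oxidation is much slower than folding, this sequence approximates one exponential, giving

F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)].

It follows that a freely fitted k3 should equal the oxidation rate. Measure that rate for each candidate by denaturing with 5 mM dithionite, diluting into aerated buffer lacking dithionite, and fitting F = A[1 − exp(−kmat·t)].

If k3 and kmat agree, only A1 and A2 report folding, and the proportions are A1/(A1 + A2) and A2/(A1 + A2). Dividing by total recovery would multiply both by 1 − m, where m = A3/(A1 + A2 + A3). For GFP, m is typically 0.1–0.2 and k3 is about 0.02 min⁻¹, even without deliberate reduction.

Matching rates are indirect evidence of immature protein. The model also predicts that excluding oxygen suppresses A3, which you can test.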